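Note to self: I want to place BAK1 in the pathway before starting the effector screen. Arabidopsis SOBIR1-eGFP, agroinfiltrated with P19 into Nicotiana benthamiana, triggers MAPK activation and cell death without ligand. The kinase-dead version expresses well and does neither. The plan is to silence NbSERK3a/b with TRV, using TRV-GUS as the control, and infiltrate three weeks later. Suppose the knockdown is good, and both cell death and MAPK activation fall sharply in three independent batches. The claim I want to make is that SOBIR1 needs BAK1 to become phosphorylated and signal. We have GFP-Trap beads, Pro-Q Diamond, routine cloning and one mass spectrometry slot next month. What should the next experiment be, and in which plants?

Before interpreting weaker cell death and MAPK activation, I need to ask whether silenced leaves would contain as much SOBIR1 as the controls. Silencing removes the whole BAK1 protein, and members of a complex can support each other's accumulation. Good expression of kinase-dead SOBIR1 is no reassurance, because its partner is still present.

Receptor loss is therefore a real risk, although only measuring the protein could give its size. It would reduce both outputs even if BAK1 had no part in activation, and it could leave too little material for Pro-Q or mass spectrometry. Normalising cannot rescue a band that is too faint to measure.

I would rather keep BAK1 present and disable its activity. An excess of kinase-dead BAK1 should compete with the endogenous SERKs while still offering SOBIR1 a partner.

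I will use unsilenced N. benthamiana and coexpress SOBIR1-eGFP with kinase-dead BAK1, wild-type BAK1 or GUS, then compare Pro-Q signal per unit of GFP-trapped receptor before the tissue collapses. My two checks are that SOBIR1 abundance is comparable and that its staining exceeds the kinase-dead SOBIR1 background. I am fairly confident this will be interpretable, and moderately confident that phosphorylation will fall.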